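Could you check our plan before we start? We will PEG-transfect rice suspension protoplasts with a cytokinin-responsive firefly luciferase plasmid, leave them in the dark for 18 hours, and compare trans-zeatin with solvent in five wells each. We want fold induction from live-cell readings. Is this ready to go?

You are counting on something staying switched off for a long while. Such states are seldom absolute, and a small residue can go a long way. One nominally dead form of the kinase LKB1 still restores gene expression in tumour cells, probably because it retains some activity.

Your promoter may similarly make luciferase for 18 hours without hormone, brightening the controls and making you underestimate induction.

Arabidopsis suspension protoplasts lose most of their measurable reporter response after an overnight rest, though their own genes remain inducible. I can only suspect this in rice, so run a pilot. Add 200 µM luciferin at 6 hours and hormone an hour later, and try 4-, 8- and 18-hour rests too. Choose by treated-versus-solvent separation relative to noise, however dim the wells.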